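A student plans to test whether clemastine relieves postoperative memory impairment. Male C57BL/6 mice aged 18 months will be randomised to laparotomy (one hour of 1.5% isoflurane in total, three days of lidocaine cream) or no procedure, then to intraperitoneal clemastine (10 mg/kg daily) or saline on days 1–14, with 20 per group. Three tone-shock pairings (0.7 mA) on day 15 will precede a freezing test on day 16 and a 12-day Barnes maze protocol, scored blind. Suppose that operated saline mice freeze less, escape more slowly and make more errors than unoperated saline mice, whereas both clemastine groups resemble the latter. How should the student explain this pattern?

The pattern indicates that laparotomy under isoflurane caused a lasting impairment of learning and memory in these aged male mice, and that clemastine prevented or reversed it.

The comparison between the saline groups establishes the impairment. Less freezing indicates weaker conditioned fear memory, while slower escape with more errors indicates poorer spatial learning. Operated mice given clemastine perform normally, and unoperated mice gain nothing from it, so the drug appears to relieve the postoperative deficit without generally enhancing performance. The student should support this with the surgery-by-drug interaction, treating maze days as repeated measures.

Both tasks infer memory from movement, so it is reasonable to ask whether activity or anxiety could produce the same results. Soreness or weakness would slow escape, but would increase immobility, and these mice freeze less. Hyperactivity could reduce freezing, but would not readily explain slower escape. Slow walking also does not make a mouse visit more wrong holes. Heightened postoperative anxiety would tend to increase freezing, again the wrong direction. Moreover, testing begins about two weeks after surgery, when the anaesthetic is long gone and the wound has largely healed.

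Clemastine can sedate, but the last dose comes about two days before the freezing test and earlier still relative to most of the maze trials. Any sedation sufficient to inflate freezing should also appear in the unoperated clemastine group, and would not make operated mice escape faster and more accurately. Memory is therefore much the best explanation for the agreement between two tasks with opposite movement demands, particularly with randomisation and blind scoring.

Reduced neuroinflammation and improved myelination are plausible mechanisms to discuss, although behaviour alone does not identify either. The student can conclude that clemastine, at 10 mg/kg daily for 14 days, relieved postoperative memory impairment in this model.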